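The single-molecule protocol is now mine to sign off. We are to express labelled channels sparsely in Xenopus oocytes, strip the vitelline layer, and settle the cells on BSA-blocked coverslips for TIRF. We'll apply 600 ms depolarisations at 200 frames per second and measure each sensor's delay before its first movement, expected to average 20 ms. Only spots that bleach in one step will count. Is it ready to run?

Mistaking clusters for molecules is the familiar hazard, and the bleaching criterion deals with that.

But I'm starting a clock at the command, while observing a place that current can reach only by a confined route. A capacitance fed through a high resistance responds late, and in a flat contact the middle responds last of all.

My molecules sit in such a contact. BSA discourages sticking, but contributes just a few nanometres of separation, and I have no evidence that this is enough. The charging time is roughly ρCa²/(6h). With resistivity 0.8 Ω·m, capacitance 0.01 F/m², contact radius 200 µm and gap 5 nm, that is around 10 ms. The long pulse will reach its plateau, but the latencies are decided at its beginning. They would come out too long, and I might interpret the shortage of early events as an extra closed state. A 50 nm gap would cut the estimate to about 1 ms.

So the coating has to change first. I need to keep the membrane raised on something hydrated and conductive, inside the roughly 100 nm that TIRF illuminates. High-molecular-weight polyethylenimine is known to serve, which I'd never have guessed from its charge, although its actual thickness is unknown.

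I'll dry a cleaned coverslip under nitrogen, fit the silicone chamber, and add 750 kDa polyethylenimine at about 8.6 mg/mL in saline for 30 minutes. After extensive rinsing, the chamber stays full. I'll sign off once di-8-ANEPPS shows the underside charging within a few milliseconds, single spots remain visible, and their averaged traces reproduce the macroscopic response.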